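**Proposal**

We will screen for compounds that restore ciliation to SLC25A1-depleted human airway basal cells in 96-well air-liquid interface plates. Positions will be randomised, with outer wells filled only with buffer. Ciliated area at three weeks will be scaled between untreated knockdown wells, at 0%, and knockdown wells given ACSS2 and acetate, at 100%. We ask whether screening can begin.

**Review**

Edge evaporation, the customary objection, is handled by the plate layout.

The positive control, though, is presumed to work because it makes the missing metabolite by other means. Cell functions can depend on a particular supply line, and replenishing the cell at large may leave them starved.

Should acetate fail to replace citrate here, the 100% reference would sit at or below the zero. Scores would become unstable or inverted, and harmful compounds could rank as hits.

That risk is real in these cells. ACSS2 increases total acetyl-CoA but, with acetate, depresses ciliation below the knockdown level. It probably fills a different pool from ACLY, although injury from overexpression is not excluded.

Please postpone screening and use non-targeting control cells to define 100%. For a metabolic rescue reference, express SLC13A5, which is otherwise scarce, and add citrate. Include transporter-only wells and verify increased intracellular citrate. Expect partial recovery, and confirm on a pilot plate that it is distinguishable from untreated knockdown.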